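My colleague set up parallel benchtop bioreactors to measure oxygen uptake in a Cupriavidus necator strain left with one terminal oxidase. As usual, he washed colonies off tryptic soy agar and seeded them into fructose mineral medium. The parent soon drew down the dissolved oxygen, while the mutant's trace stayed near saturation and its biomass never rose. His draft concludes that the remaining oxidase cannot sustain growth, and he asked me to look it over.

Before accepting that conclusion, I would grow the mutant on a solid version of the reactor medium. His transfer changed rich nutrition to defined and solid to liquid at once. Cells that stall at that transition give the same oxygen trace as cells with an inadequate oxidase, and repeating the run would not distinguish them.

He should solidify the fully supplemented fructose medium with 1.5% agar, restreak both strains once, and check daily for pickable colonies. He should then seed liquid medium at equal density from both kinds of plate, using three independent cultures per strain and route, and follow viable counts alongside oxygen.

Growth only from mineral agar points to culture history. In that case, he should seed all reactors by that route and sequence the recovered mutant against its stock before invoking a suppressor. Failure from both plates supports a real defect in this medium.

The precedent is only qualitative and comes from one Bordetella bronchiseptica oxidase mutant, so these cultures must decide whether it applies to his strain.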